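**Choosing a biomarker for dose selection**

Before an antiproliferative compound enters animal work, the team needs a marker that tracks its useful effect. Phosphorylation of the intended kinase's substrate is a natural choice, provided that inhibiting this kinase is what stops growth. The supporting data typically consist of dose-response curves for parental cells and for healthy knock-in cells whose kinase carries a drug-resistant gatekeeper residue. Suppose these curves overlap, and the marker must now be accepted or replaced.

Overlap alone cannot disqualify the marker. Cells with a half-active mutant may stay healthy by relying on another kinase, and a compound that inhibits both can show no resistance, or even greater potency.

Measure each enzyme's uninhibited phosphorylation of a separate substrate, normalized to enzyme amount. Repeat the curves, adding a selective inhibitor of the suspected backup and a backup-sparing target inhibitor that the mutant resists. Sensitization to the former, but not to the latter or an unrelated drug, suggests compensation and leaves the marker undecided. Because this explanation rests on sparse evidence, check whether restoring full activity removes the sensitization.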